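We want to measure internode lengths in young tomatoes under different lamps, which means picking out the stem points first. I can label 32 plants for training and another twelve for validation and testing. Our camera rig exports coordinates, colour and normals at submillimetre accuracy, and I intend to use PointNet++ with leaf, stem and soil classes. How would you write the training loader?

Start from the fact that a large model will revisit a tiny collection many times. Any input that stays nearly constant between visits can probably serve as a lookup key for the answers, displacing features that would generalise.

For your 32 plants, position is the likely key. A loader that imitates your very accurate rig would hardly alter it, so you risk missed stretches of stem on new plants, and internodes that can't be measured.

Write the loader to allow unrealistically strong jitter. With tomato clouds carrying colour and normals, noise at instrument level may achieve nothing, while 4-11% of plant height can raise stem F1 by roughly 0.15, though the gain may shrink alongside other remedies for overfitting.

Normalise each plant to unit height and keep its original normals. At every training load, add independent Gaussian noise to each coordinate, with clipping off and colours and labels untouched. Compare σ = 0, 0.02, 0.04, 0.08 and 0.12 over several seeds, continuing upwards until validation stem F1 levels off. Take a setting from that level stretch even though the plants will look like fog, and do all evaluation and internode measurement on unjittered clouds.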